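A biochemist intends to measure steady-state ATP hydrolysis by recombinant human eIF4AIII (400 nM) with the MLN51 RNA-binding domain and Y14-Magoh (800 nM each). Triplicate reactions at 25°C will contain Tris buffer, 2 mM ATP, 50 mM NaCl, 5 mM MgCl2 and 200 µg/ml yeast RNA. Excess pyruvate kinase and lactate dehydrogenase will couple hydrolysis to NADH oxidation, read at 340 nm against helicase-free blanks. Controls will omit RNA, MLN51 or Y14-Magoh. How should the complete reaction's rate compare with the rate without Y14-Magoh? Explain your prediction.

Without Y14-Magoh, an eIF4AIII molecule repeatedly binds ATP and RNA, closes, hydrolyzes the ATP, reopens and releases its products. MLN51 stimulates this cycle, and each released ADP costs one NADH. Y14-Magoh binds the closed, RNA-bound form and holds it shut as the exon junction core. Even if the trapped ATP is cleaved, its products stay inside, so that molecule contributes almost nothing to steady-state turnover. ATP regeneration and abundant RNA maintain the conditions for this trapping throughout the measurement.

One concern is whether a twofold excess of Y14-Magoh captures all the enzyme. At least 400 nM remains free even at full occupancy, and assembly with MLN51, RNA and ATP is cooperative and gives a long-lived complex. Abolishing visible inhibition would require an effective dissociation constant of several micromolar or more, which is unlikely. Some enzyme may keep cycling, but that changes the size of the decrease and leaves its direction intact.

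Assembly may also take time, allowing several turnovers before capture. This would appear as an early slope that subsequently flattens, and fitting the later linear portion deals with it.

The complete reaction should therefore be clearly slower than the reaction without Y14-Magoh, giving a shallower blank-corrected decline at 340 nm. It need not fall to the blank or to the rate without MLN51, and any residual activity could reflect either unassembled enzyme or slow turnover of the complex.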